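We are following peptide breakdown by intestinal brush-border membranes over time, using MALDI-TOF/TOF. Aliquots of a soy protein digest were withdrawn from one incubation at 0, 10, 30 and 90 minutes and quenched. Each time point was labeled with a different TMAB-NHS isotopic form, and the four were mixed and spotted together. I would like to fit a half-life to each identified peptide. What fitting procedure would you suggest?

Each of your time points has its own tag preparation, so differences between reagents can pass for kinetics. TMAB-NHS impurities may iodinate His and Tyr and cyanylate Cys, lowering the expected peak. This happens in the labeling tube, whichever instrument follows. Loss at 90 minutes resembles decay, and loss at time zero makes a peptide seem more stable or newly formed.

Begin by looking for companion peaks at +125.897 and +251.793 Da for His or Tyr peptides, and +24.995 Da for Cys peptides. Next, withhold all peptides with any of these residues from fitting, unmodified peaks included. Neither a smooth curve nor a missing companion clears them, because side products are not always detectable.

For the others, divide each intensity by its time-zero value. Where decay is approximately exponential, fit ratio = exp(−kt) and report half-life = ln(2)/k. Handle growing peaks separately.

Shuffle the tags in your next incubation to confirm that decay follows time. Your reagents may be clean, but fit the withheld peptides only after a time-zero sample split among all four tags gives even peaks and negligible companions. Otherwise, measure their stability without labels.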